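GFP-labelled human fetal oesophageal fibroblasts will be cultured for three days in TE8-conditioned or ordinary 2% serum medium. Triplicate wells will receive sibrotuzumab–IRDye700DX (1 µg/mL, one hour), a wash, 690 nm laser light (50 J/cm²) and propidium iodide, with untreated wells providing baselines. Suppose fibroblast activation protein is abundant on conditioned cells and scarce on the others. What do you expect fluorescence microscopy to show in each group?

I start with what the two colours report. Propidium iodide lights up nuclei when the plasma membrane fails, while soluble GFP stays in a cell only as long as that membrane holds. Illuminating antibody-bound IRDye700DX damages membranes, so killed cells should gain red nuclei and lose much of their green. Counting only double-positive cells would miss many of them, but these cultures contain only fibroblasts, so I can identify the dead cells without GFP. The conjugate itself emits near 700 nm and is poorly excited at propidium iodide settings, so it should not imitate a red nucleus.

Could I get the same picture without targeted killing? The laser might heat the cells, but water, GFP and medium absorb very little at 690 nm, and 50 J/cm² at ordinary irradiance is generally tolerated. The conjugate is only about 7 nM, has little toxicity in the dark, and is mostly washed away unless bound. Either agent would have to rupture many cells by itself, which is unlikely. Nonspecific injury should also appear in the ordinary-medium cells receiving the same treatment. Light-only and conjugate-only wells would formally establish that both are needed, but I would expect them to look like baseline.

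I also wonder whether three days in spent tumour medium could make the cells leaky. The untreated conditioned wells would reveal that, and I would expect mostly healthy, activated fibroblasts there.

So I expect the treated conditioned cells to swell and bleb, with many, probably most, showing red nuclei and fading GFP within roughly an hour or a few hours. Some may detach, so I would add the stain without further washing and take matching phase-contrast images. Treated ordinary-medium cells should remain mostly green and spindle-shaped with few red nuclei, close to both untreated baselines.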